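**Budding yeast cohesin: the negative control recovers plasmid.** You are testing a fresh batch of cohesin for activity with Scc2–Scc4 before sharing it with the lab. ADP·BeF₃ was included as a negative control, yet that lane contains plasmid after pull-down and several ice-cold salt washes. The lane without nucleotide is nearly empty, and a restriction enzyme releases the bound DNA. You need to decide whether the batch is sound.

**Likely cause.** The protein may be fine. With hydrolysis blocked, the loader and Smc3 can close a channel around DNA that has yet to enter the main ring. Cold salt leaves this channel shut, and cut DNA slides out of it, exactly mimicking loading. Further brief cold washes are unlikely to help.

**Remedy.** Repeat all conditions and divide each set of washed beads equally. Using 500–750 mM NaCl without nucleotide or analog, hold one portion at 32°C for a full hour and the other on ice. Collect the supernatants, wash in cold high salt, rinse in about 100 mM NaCl and elute. Judge activity by twice the warmed portion's DNA divided by input, against the no-nucleotide background.

**Confirmation.** The analog lane should fade toward background while the ATP lane largely holds. Look for intact plasmid in the supernatant and cohesin still on the beads, then check that cutting frees the remaining DNA.

**If the band persists.** This treatment was established with fission yeast proteins. Before rejecting the batch, vary the duration to find where analog retention plateaus and ATP retention remains.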